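A protein that glows and responds in a binding assay looks correctly labelled, but it may not be. If the cysteine meant to receive a maleimide dye is blocked, long incubation puts the dye on amines instead. Pushing a reaction harder can give a different product while the usual signs of success remain.

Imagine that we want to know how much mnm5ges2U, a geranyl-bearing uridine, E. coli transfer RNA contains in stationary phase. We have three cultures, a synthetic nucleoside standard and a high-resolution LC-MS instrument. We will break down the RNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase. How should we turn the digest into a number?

This plan also exposes an unusual molecule to reactive conditions and expects a single outcome. Wherever a second route is open, effort spent driving the first can feed it. Long digestion resembles the long dye incubation, and disappearing starting material offers the same false comfort as the glow. Counting only the expected nucleoside could understate how much the cells make.

The details have to come from experience with these enzymes. They leave some mnm5ges2U attached to its neighbour as a dinucleotide, and cleaving that apparently also generates an unidentified product 154 daltons heavier than the nucleoside. The evidence comes from one laboratory. Brief treatment helps with the dye, but here would leave more dinucleotide. Nor does good recovery of added nucleoside test losses during cleavage.

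We should search the whole chromatogram for three protonated ions, at 440.221, 594.2 ± 0.2 and 746.247, confirming them by fragments and an enzyme-only blank. Each area should be divided by its own response factor before summing. Our standard calibrates only the first, so if the others are substantial, it gives a lower bound.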